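Anyone tracing lipid synthesis with labelled galactose would assume that less glucose in the medium means a stronger signal. In fibroblasts, it reportedly means a weaker one. Galactose is a poor fuel for these cells, so they probably make less lipid despite having sugar available.

A behavioural biologist might equally regard plain agar as neutral. Yet fly larvae stay in yeast containing Erwinia bacteria on plain agar and flee it on nutrient agar, where the bacteria probably get what they need to make repellents. Each time, a real capacity seems to be hidden by incomplete feeding.

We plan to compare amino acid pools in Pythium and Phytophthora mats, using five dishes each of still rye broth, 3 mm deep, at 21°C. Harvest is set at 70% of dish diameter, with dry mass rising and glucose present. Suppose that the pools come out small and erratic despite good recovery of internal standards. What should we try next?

This plan confirms the obvious fuel and takes the other ingredients on trust, although output falls when any essential one is lacking. Glucose reassures us as galactose or yeast might, while nitrogen goes unmeasured. Small pools could then be misread as weak synthesis, and uneven depletion as biological noise. Here the mats create the shortage themselves, so try an earlier harvest before adding replicates.

A mat at 70% diameter covers 49% of the surface, which is probably too late. Half the free amino acids can be consumed by 20% coverage, and weight still climbs when none are left. Let the broth define the stage.

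1. Sample each species from 10% to 80% coverage.
2. Filter, precipitate protein, and measure free amino acids relative to uninoculated broth.
3. Repeat the experiment where about half or more remains, pooling small mats.
4. Assay each dish at harvest, since inoculum vigour shifts the timing.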